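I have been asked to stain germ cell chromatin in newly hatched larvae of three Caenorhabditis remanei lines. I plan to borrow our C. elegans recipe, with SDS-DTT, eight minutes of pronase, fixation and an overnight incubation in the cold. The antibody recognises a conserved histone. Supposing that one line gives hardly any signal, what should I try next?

Before ordering more antibody, I should notice that my opening treatment was chosen for different material. If a casing survives it, later reagents are largely wasted, however generously I add them. Sputum RNA preparations have this trouble: bacterial DNA persists through the removal step, probably sheltered in unbroken bacteria, and breaking them first cures it. My dim line could likewise be full of histone that the antibody never meets, and I might discard it needlessly.

C. elegans L1s differ in just this step, even without reported cuticle defects. Some strains need 7 minutes, others 15–30, and a rare one resists 30, with no known explanation. I can only suspect the same of C. remanei.

I will therefore split the dim line, stopping half at eight minutes and watching drops of the rest until fragments and single cells begin to increase. If access was limiting, the second half should take longer and stain better. In that case I will stop every line's tube by that sign, keeping the dissociation partial.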